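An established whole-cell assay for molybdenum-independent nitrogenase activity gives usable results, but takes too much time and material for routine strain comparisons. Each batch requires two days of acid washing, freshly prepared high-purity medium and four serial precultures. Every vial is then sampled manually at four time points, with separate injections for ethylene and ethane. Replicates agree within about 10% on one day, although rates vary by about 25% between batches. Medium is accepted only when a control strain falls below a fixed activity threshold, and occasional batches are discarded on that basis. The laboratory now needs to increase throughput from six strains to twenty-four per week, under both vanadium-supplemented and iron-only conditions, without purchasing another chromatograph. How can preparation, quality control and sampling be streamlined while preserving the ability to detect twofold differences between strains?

I'd use one endpoint and one injection, since 10% scatter leaves ample room to detect twofold differences.

1. Resolve both gases together on alumina PLOT or Porapak N. Choose the latest linear time point from existing data. Triplicates in both conditions mean 144 injections weekly, plus controls.
2. Switch to disposable plastic flasks, and acid-wash any remaining glassware in rotating sets.
3. Prepare large lots of medium concentrates, qualifying each once before growing test strains. Add iron fresh. If your control is Azotobacter vinelandii lacking vnfDGK and anfDGK, your threshold may reject good medium: with vanadate, it can match its Mo-starved parent, possibly by putting vanadium cofactor into NifDK. Check molybdenum by ICP-MS before discarding a lot.
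4. Freeze molybdenum-depleted inocula and try two precultures.
5. Spread biological replicates across three days, normalising to a reference strain to absorb batch variation. Keep your contamination control in every run.

First compare both protocols on your six strains. If iron-only results drift, restore a preculture, since that condition is especially sensitive to metal carryover.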